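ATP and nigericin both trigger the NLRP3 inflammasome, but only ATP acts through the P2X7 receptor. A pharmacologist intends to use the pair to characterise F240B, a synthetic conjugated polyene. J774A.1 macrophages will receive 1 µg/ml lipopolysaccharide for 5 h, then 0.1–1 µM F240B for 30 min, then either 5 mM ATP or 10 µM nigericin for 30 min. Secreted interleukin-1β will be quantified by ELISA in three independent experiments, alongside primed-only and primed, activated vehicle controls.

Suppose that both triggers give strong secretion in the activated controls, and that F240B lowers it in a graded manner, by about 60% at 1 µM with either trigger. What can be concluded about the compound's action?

The ELISA responds to antibody-recognisable interleukin-1β in the medium. That amount depends on the stock of precursor, its cleavage by caspase-1 and its release from the cell. ATP starts the process through P2X7, whereas nigericin carries potassium across membranes itself, so the routes converge at potassium loss. A compound acting only on P2X7 would lower the ATP response and spare the nigericin response, which is not the pattern supposed here.

One alternative is that F240B merely damages the cells, since some polyenes disrupt membranes. To explain the result, it would have to disable more than half of the secretory capacity within an hour at 1 µM. Membrane damage in primed macrophages would also tend to cause potassium loss and release of interleukin-1β or its precursor, raising the signal. This explanation is therefore unlikely, and lactate dehydrogenase release from compound-only wells would check it.

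The compound could also hide cytokine in the assay, which would affect both triggers equally. However, it is present at no more than 1 µM and is washed away before colour development, so its own absorbance hardly matters. A 60% loss would require strong interference with antibody binding, which there is no particular reason to expect.

Finally, less precursor would mean less secretion even with an intact inflammasome. Adding F240B after five hours of priming leaves little time for reduced transcription to deplete the stock by that much. Faster precursor degradation remains possible, but would be a real action on the pathway.

The supported conclusion is that F240B inhibits NLRP3-dependent interleukin-1β secretion, with half-maximal inhibition somewhat below 1 µM, and that P2X7 antagonism cannot account for the effect. It most likely acts on a step shared by both triggers. The experiment does not establish direct binding to NLRP3 or selectivity for it. Measuring precursor levels, ASC specks and caspase-1 cleavage would locate the step.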